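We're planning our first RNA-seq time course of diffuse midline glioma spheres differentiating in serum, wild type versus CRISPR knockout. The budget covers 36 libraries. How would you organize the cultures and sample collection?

I'd sample days 0 and 3 and week 10, ideally with three knockout and three control clones, each differentiated twice, since clonal differences can mimic a genotype effect. Both genotypes flatten early, but H3K27M controls can regrow floating spheres after two to three weeks of death, so a short course may miss the largest difference.

1. Pilot the timing with sphere counts at weeks four to five and qPCR for OLIG2, NES and GFAP. Not every line regrows spheres. If yours doesn't, use days 0, 3 and 7 or 14.
2. Use serum-naive cells, with controls edited and cloned using a non-targeting guide. Confirm the knockout, test for mycoplasma and match passage numbers.
3. Start the two differentiations in separate weeks, with all six lines in each and one serum lot throughout.
4. Collect day 0 from stem medium. Seed one million dissociated cells per uncoated T25 in 10% serum without B27 or growth factors, one flask per harvest. Small wells may hold too few resistant cells.
5. Continue through the die-off. Try half medium changes twice weekly, returning floating cells and keeping the interval between feeding and harvest constant.
6. At week 10, lyse spheres and adherent cells separately, because adherent controls can silence the target and resemble knockouts. Store at minus 80 °C.
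7. Extract in batches balanced for genotype and time, aiming for RIN 8 or above. Prepare all the stranded poly(A) libraries together and sequence 25 to 30 million read pairs each.

Allow 6 libraries for day 0 (one run), 12 for day 3 and 18 for week 10 (control spheres, adherent controls and adherent knockouts). If knockouts also form spheres, sequence those instead of the second day 3 run.

In the analysis, test the genotype by time interaction for the early response, and compare the late fractions as separate groups. Account for run and repeated sampling of each clone, since the two runs aren't independent clones.

If you have edited pools, use one control and two different guides in three runs. With only one matched pair, use three runs and add time points, but key findings will need a rescue or second knockout.

Freeze lysates from spare flasks and extra days, as they cheaply cover failed samples and follow-up qPCR.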